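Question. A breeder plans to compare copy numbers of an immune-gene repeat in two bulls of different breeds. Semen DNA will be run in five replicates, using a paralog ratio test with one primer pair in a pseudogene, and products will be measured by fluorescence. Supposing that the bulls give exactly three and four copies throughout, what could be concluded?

Model answer. The comparison assumes that related sequences all copy equally well. Where they don't, the poorly copied ones are consistently underrepresented. In PCR mapping of plant transposons, a real insertion can yield no reads from one end, probably because of its local sequence.

Likewise, both bulls might have four copies, with a primer-site variant hiding one and creating a false difference. This occurs in human pseudogene tests and should be suspected in cattle.

The result establishes only how many copies amplify with this pair, whatever the agreement among replicates. Report "3 detected, 4 not excluded" and "4 detected, 5 not excluded". Add two tests with non-overlapping primer sites and different reference loci, preferably in functional genes, and accept the difference if they confirm both counts.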